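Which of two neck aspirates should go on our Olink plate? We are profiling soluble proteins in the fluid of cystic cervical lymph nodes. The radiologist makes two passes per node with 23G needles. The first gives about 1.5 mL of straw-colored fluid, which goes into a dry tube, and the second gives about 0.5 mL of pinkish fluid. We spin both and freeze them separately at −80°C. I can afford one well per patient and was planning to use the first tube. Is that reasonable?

Yes, use the first tube.

The choice would be harder if you were sampling solid nodes without suction. There, the specimen is a few microliters inside the needle, and washing it out with 1 mL of buffer dilutes it roughly a hundredfold. A first pass can recover so little that many proteins drop below detection. Limited evidence then favors the first flush of the second pass, even when it looks bloody, with equally diluted blood run alongside to check carryover.

You have 1.5 mL of fluid collected into a dry tube. That is ample material with no flush dilution, so there is no recovery problem for a second puncture to solve. Your first tube also represents the cyst contents before further needling added blood.

Thaw the first supernatants on ice, mix gently, and follow the panel's dilution instructions, checking with the facility that this fluid falls within the assay's range. Use the same pass for every patient and randomize plate positions. Keep the second tubes in reserve, and report your results as cyst fluid profiles.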